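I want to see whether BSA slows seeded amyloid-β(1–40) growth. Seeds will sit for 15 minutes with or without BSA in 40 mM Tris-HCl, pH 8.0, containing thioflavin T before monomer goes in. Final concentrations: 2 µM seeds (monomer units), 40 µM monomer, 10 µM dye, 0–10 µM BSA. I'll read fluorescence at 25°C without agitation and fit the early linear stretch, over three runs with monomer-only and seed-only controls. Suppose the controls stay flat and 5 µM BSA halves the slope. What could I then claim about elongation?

The obvious reading is that 5 µM BSA halves the elongation rate. With preformed seeds, no agitation and a flat monomer-only control, the early linear slope mainly reports monomer adding to existing fibril ends. Secondary nucleation would show up as upward curvature, outside the stretch I'm fitting.

What could undo this is BSA lowering the slope by taking up one of the other ingredients. Albumin binds thioflavin T, so could it simply be dimming the signal? To halve the fluorescence per fibril, 5 µM BSA would have to remove at least half of the 10 µM dye, which means essentially every albumin molecule holding one. The binding is too weak for that at these concentrations, so I'd expect only a modest loss of free dye. Monomer sequestration also falls short. Even tight one-to-one binding would remove just 5 of the 40 µM, lowering the rate by about 12% at most. Halving it would need roughly four peptides held per albumin, which is implausible given albumin's weak affinity for monomeric amyloid-β.

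The obvious reading therefore holds. I could claim that BSA slows seeded amyloid-β(1–40) elongation roughly twofold under these conditions, at one BSA per eight monomers. That substoichiometric effect points to an interaction with the seeds or their growing ends, although the slope doesn't identify the binding site. I'll report slopes relative to the BSA-free wells across the 0–10 µM series.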